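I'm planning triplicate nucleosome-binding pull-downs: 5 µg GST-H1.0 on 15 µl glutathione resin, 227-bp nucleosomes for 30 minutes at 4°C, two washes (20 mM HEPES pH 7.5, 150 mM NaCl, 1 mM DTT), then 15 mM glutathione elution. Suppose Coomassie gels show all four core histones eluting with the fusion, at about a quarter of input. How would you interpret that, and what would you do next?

I'll follow the histones from input to gel. Five micrograms of fusion is roughly 100 pmol, or several micromolar within the resin bed, which is ample for a tight binder like H1.0. Nucleosomes should stay largely intact for 30 minutes in the cold at 150 mM salt. They can then remain in the supernatant, leave in the washes, elute with the fusion or stay on the beads. Those losses all lower recovery, so a quarter of input, corrected for the fractions loaded, isn't a measure of affinity.

Could they reach the eluate without H1.0? Trapped liquid won't do it, since two washes of a few hundred microlitres should leave well under one percent. Sticking to the resin is possible, but a quarter of the input would have to adsorb, survive both washes and then let go when glutathione arrives. Intact nucleosomes have little affinity for agarose at this salt, and adsorbed or aggregated material would mostly stay behind during such a mild elution, provided the glutathione is adjusted to the buffer's pH. I'd expect faint background at most.

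Then I ask which part of the particle is being held. A 227-bp nucleosome has about 80 bp of linker DNA, which the basic H1.0 tail can grip. That is part of normal H1 binding, but it means recovery alone can't establish that the globular domain sits on the dyad.

I'd interpret the result as real binding of GST-H1.0 to nucleosomes, with roughly balanced core histones suggesting intact particles. Next I'd run equimolar GST alone alongside, expecting a nearly empty histone region, and examine the unbound, wash, eluate and boiled-bead fractions, also checking for 227-bp DNA. To learn how it binds, I'd compare 147-bp cores, free DNA competition and a globular-domain mutant, using a native gel titration for apparent affinity.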